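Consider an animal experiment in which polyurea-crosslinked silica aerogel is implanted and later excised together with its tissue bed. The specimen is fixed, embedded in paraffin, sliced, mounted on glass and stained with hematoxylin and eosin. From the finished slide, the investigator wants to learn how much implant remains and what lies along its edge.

Aerogel appears in the final image only if it persists in the animal, survives processing and cutting, and stays attached during staining. An empty space can therefore indicate degradation only when preparation losses have been excluded.

This material withstands paraffin processing and can be sliced at 5 µm. Attachment is the weak stage: on silane, poly-L-lysine or Superfrost slides, it readily leaves early in staining while the tissue stays. An intact implant thus produces a vacancy, possibly stripped of bordering cells.

It follows that the remedy belongs at mounting. Use glass coated with egg albumin, which can carry the aerogel through staining and coverslipping.

The same sequence supplies a check, which is needed because evidence for albumin is sparse. Note the implant at excision, then view a trial section and unimplanted aerogel before dewaxing and after coverslipping. Loss before the first viewing points to cutting or transfer, and loss afterward points to adhesion. Recut vacant sections onto albumin, or mark the implant area and damaged edge as not assessable.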